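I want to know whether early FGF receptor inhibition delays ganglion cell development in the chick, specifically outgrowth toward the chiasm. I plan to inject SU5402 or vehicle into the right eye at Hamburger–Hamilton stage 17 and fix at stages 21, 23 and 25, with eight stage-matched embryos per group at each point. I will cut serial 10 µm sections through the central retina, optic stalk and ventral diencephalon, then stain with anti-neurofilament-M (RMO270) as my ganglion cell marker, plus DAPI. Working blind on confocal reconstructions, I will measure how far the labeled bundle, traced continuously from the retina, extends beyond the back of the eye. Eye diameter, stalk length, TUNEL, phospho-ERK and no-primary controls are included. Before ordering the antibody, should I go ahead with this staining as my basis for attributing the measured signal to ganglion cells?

Neurofilament-M is present in many kinds of neuron, so the attribution has to come from the anatomy and timing as well as the antibody. Chick ganglion cells express it very early in differentiation, and it fills the axon, which is the part I want to measure. A nuclear marker such as Brn3a would identify cell bodies but show me nothing in the stalk.

Other retinal neurons could express neurofilament, but amacrine and horizontal cell processes stay within the retina, so they cannot lengthen a bundle behind the eye. Trigeminal and oculomotor fibers should stain nearby, but they run through the mesenchyme and will not trace back through the stalk to the retinal fiber layer. Centrifugal axons from the isthmo-optic nucleus do share the optic nerve, but they arrive days after stage 25. The closest call is the ventral diencephalon, where the leading axons approach the brain's own early tracts. Those tracts could mislead me in an isolated section, but I am following one continuous bundle through serial reconstructions, and any ambiguity should be confined to its far end in the oldest embryos.

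SU5402 might reduce neurofilament content and make an axon look shorter than it is. However, I am measuring the reach of a bundle containing an abundant protein, so I expect modest dimming to matter little, and it would not change whose axons these are. The drug could also diffuse from the eye toward the stalk and diencephalon. That bears on where it acts, but again gives no other cell an axon leaving the retina. Debris from dying cells would not form a continuous tract, and TUNEL will help me judge whether a short bundle reflects cell loss. Stage matching, eye diameter and stalk length cover general stunting, while phospho-ERK and the no-primary controls cover drug action and background.

At these stages, a neurofilament-positive bundle running out of the retina along the optic stalk has no credible source other than ganglion cells. I am confident in that attribution, so I will order RMO270 and go ahead as planned.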